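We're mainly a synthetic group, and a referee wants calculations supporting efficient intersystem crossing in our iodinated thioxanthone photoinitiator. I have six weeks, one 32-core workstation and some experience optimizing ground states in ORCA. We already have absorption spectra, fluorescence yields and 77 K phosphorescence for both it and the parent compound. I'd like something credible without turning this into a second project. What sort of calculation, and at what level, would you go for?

I'd run TDDFT with spin-orbit couplings on both compounds in ORCA. Showing that iodine strengthens coupling to an accessible triplet should answer the referee, and takes a week or two.

1. Optimize both ground states with PBE0-D3(BJ)/def2-TZVP and CPCM for your solvent, and check frequencies.
2. Optimize S1 too, since crossing usually follows relaxation.
3. At both geometries, calculate five singlets and ten triplets using the Tamm-Dancoff approximation and DoSOC true. Use ZORA with ZORA-def2-TZVP, SARC-ZORA-TZVP on iodine and SARC/J. Ordinary def2 replaces iodine's core with a potential, making these couplings unreliable.
4. Assign nπ* and ππ* character using natural transition orbitals, distinguishing carbonyl from iodine lone pairs.
5. Compare with your absorption maxima, then optimize T1 and compare its adiabatic energy with the highest-energy phosphorescence peak. Agreement within 0.3 eV is reasonable.

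Report one energy diagram and a table of gaps and couplings for triplets below or within about 0.3 eV of S1, alongside your fluorescence yields. Thioxanthone already crosses efficiently, so the experimental change may be modest even if the couplings rise sharply.

Its close-lying states can swap order, so repeat the single points with ωB97X-D3 to check the trend. If iodine barely changes the tabulated couplings, look in that run for higher iodine nπ* states, which may contribute by coupling strongly to ππ* states. PBE0 can put these charge-transfer states too low. I'd only calculate rates with ORCA's ESD module if the referee explicitly asks, since they need excited-state Hessians and are sensitive to the gaps.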